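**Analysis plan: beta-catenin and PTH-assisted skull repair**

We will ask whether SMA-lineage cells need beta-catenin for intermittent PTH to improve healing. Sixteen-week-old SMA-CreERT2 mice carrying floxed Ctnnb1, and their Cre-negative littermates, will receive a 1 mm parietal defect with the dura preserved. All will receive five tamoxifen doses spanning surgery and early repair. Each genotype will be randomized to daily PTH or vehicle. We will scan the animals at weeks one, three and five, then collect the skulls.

**Primary outcomes.** We will test new bone area at the outer periosteal surface and at the leading edge. Dural bone is expected to make up about three fifths of repair and mostly escape recombination, so pooled microCT could appear normal despite a substantial loss in targeted tissue.

**Targeting.** Injured reporter mice on the identical five-dose schedule will confirm the primary sites before unblinding.

**Measurement.** Skulls will be decalcified with both faces intact, sectioned sagittally through the defect center and stained with hematoxylin and eosin. A blinded reader will distinguish new bone by cement line, staining and collagen orientation, then trace outer, edge and dural areas separately. The field will include 0.5 mm of flank, extended uniformly if pilot sections require it. Areas will be averaged per mouse.

**Statistics.** At each site we will fit area against genotype, treatment and their interaction. The interaction tests whether deletion alters the PTH response. Total new bone and serial microCT will be secondary.

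**Interpretation.** Losses should match the reporter distribution. Unchanged dural bone will not be taken to mean that dural cells can do without beta-catenin.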